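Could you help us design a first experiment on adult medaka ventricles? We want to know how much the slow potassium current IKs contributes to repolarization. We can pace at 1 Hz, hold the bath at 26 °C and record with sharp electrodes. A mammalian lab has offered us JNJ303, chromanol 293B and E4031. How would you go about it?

You would be identifying a current by a drug's reputation in other animals, using a readout that many currents shape. If the drug touches a second contributor, both effects get booked to the first. Bafilomycin, used to stop lysosomal digestion, can also strand proteins in the Golgi, probably because the same pump acidifies both compartments, and so it misreports their destination.

For you, any additional action that prolongs the beat would exaggerate IKs. In adult zebrafish, JNJ303 has an IC50 above 100 µM on the IKs channel, Kv7.1/KCNE1, yet 10 µM extends duration at 80% repolarization (APD80) by roughly 16%, probably by another route. In medaka, this is only a suspicion.

I would start with 100 µM chromanol and time-matched controls. See whether APD80 − APD25, the late phase, lengthens. Next, block IKr with 10 µM E4031 for 30 minutes and add chromanol on top, which should enlarge a true IKs effect. JNJ303 shows neither sign detectably in zebrafish. Since those patterns may not transfer, confirm block of medaka Kv7.1 in oocytes, with and without KCNE1, before naming the current.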